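Two plasmids give equal protein when injected into the cytoplasm of medaka fish eggs, so you call them equally good. You've spoken too soon. Injected into yolk, one wins handsomely, perhaps because its promoter thrives in the layer around the yolk.

Or take two light-driven catalysts in a DMSO-rich solvent. The iridium complex is comfortable there, while deazaflavin oxidises the solvent and hastens its own destruction. In watery buffer it does far better. Both contests are tilted by where they are held.

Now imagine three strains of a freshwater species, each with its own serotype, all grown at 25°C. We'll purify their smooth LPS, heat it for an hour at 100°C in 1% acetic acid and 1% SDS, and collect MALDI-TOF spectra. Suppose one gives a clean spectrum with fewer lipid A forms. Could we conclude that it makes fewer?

Once more we have several contestants and one venue, and whichever is least at home will show less than it has. The strains are our plasmids, and the acid bath is our injection site. Those missing forms might still be attached to LPS, which this instrument hardly sees. We could be calling incomplete release biological simplicity.

So we can't conclude it yet. Membership of a species doesn't guarantee cleavage, and a strain may need fourfold acid, SDS and time, probably because its core is different. Silver-stain a gel of each strain before and after treatment. Is the O-antigen ladder still there? Then go to 2% of each reagent, and 4% if you must, sampling hourly for four hours. Take the gentlest condition that erases the ladder. Then hydrolyse an independent preparation in 1 M acetic acid, and see whether the two spectra agree.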